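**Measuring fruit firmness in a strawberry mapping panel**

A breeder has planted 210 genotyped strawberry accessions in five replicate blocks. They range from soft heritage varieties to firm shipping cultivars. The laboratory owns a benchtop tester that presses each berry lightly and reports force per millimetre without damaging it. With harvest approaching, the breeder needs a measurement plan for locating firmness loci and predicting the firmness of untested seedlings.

Make two hand scores the primary traits. Train assessors together to rate skin by thumb rub (1, very fragile, to 9, very strong) and flesh by gentle squeeze (1, very soft, to 9, very firm). Analyze each separately. Compression can capture much less genetic signal, possibly because it blends skin, flesh, size and turgor. Evidence is limited, so take instrument readings before handling and compare the methods in your panel. Retain both scores unless the tester matches their heritability and their accuracy in predicting held-out genotypes. Correlation between methods does not establish this.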